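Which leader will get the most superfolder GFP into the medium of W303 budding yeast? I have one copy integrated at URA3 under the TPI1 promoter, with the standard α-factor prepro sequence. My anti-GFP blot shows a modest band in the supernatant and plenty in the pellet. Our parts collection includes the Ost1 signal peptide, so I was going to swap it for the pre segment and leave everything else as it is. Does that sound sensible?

The usual move is the one you describe, pairing Ost1 for efficient ER entry with the pro region for quick exit through Erv29. Its flaw is that the benefits do not add up. The pro region mostly helps this GFP enter the ER behind a posttranslational signal, and cotranslational Ost1 already handles entry. Quicker exit adds no yield, probably because bulk flow is enough. Meanwhile, the hybrid loses more to the vacuole through Vps10, for unknown reasons. The penalty may be around threefold, though that is an inference.

Here is what I would do.

1. Most importantly, fuse Ost1 directly to mature GFP. Preserve signal peptidase cleavage and remove the pro region, Kex2 site and spacer. This also avoids incomplete Kex2 and Ste13 processing.
2. Compare it with the hybrid and your present construct, all as single copies at the same locus. Immunoblot matched culture equivalents of medium and cells.
3. Check cleavage by band size or mass spectrometry.
4. Image the cells. Cytosolic fluorescence means failed translocation, while vacuolar fluorescence, confirmed with FM 4-64, means diversion. A glowing ER alone is no reason to restore the pro region, since that strain may still secrete more.
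5. If you see vacuolar GFP and can edit the strain, delete domain 1 of Vps10, which largely spares hydrolase sorting. Verify that carboxypeptidase Y remains inside.
6. If secretion then rises F-fold with synthesis unchanged, you were losing about 1 − 1/F of the secretable product. A doubling would imply half.

The mechanism rests on this one reporter and other labs report mixed outcomes, so run step 2 at your intended expression level. The pro region might help an overloaded ER. Also choose afresh for Pichia, where the hybrid works well for this GFP, and repeat the three-way comparison for any other protein, even a fluorescent one.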